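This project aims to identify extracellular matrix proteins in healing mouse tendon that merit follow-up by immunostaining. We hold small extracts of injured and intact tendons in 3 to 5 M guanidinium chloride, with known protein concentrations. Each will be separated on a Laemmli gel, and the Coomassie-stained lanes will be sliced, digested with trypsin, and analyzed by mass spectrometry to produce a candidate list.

Extracts containing about 3 M guanidinium can yield resolved lanes despite precipitating with SDS, so we will omit cleanup and its handling losses. All samples will be diluted to 3 M, boiled with a quarter volume of 5× Laemmli buffer, and loaded at equal protein. Once running at 80 V has produced precipitate and carried dye into the stacking gel, we will disconnect power, flush the wells, replace the running buffer, and resume. Because recovery is unestablished, we will check standards with and without guanidinium and avoid absolute quantification.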